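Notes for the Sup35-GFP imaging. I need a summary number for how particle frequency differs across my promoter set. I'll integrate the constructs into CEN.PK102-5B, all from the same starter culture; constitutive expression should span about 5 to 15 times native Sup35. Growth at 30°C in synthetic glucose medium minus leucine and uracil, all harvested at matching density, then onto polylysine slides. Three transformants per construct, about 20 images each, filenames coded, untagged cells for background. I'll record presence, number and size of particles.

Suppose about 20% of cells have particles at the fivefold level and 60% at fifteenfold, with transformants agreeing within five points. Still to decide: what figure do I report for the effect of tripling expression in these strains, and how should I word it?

If the figure proved misleading despite agreeing transformants and clean backgrounds, the cause would probably be something they all share. A resident prion such as [PIN+], which promotes Sup35 aggregation, is one candidate. However, every construct enters the same starter culture, so any prion should be common to both groups. It could influence the absolute frequencies and the steepness of the response, but creating the difference would require prion status to sort by construct across independent transformants. Agreement within five points against a 40-point gap makes that unlikely.

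Untagged cells also cannot reveal whether particles become easier to see at higher expression. To explain the whole gap, two thirds of particle-bearing cells would have to be missed at the fivefold level. That is improbable for an abundant protein forming bright foci, especially as higher expression also raises the diffuse background.

The figure to report is an increase of 40 percentage points, with its interval calculated across transformants. Suitable wording is: “In CEN.PK102-5B-derived strains under these growth conditions, raising Sup35-GFP expression from about 5 to 15 times the native Sup35 level increased the proportion of cells with visible particles from about 20% to 60%, a rise of 40 percentage points (threefold; three transformants per construct).”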